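Anyone measuring a fly's seizure threshold would naturally assume that a shock too weak to cause a seizure does nothing. So you wait a few minutes and turn up the voltage. Yet those early shocks can apparently protect against later ones, possibly by using up synaptic vesicles, and a susceptible fly passes for resistant.

A toxicologist might equally assume that lung cells given chromate for weeks hold more chromium than cells given it for a day. They can hold much less, while still growing poorly, and the reason is unknown. These cases share a pattern: what a first exposure does is an unsafe forecast of later ones.

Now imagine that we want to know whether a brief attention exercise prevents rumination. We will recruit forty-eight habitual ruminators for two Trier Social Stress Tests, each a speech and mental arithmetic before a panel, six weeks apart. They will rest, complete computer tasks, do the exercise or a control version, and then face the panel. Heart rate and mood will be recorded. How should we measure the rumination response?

Our first session stands where the early shocks stood, and a racing heart, like the cells' poor growth, shows only that something is still happening. We should suspect a smaller second response, which would flatter whichever condition came last.

No analogy tells us how much smaller. In this setting, reliable increases over an early resting baseline can go from some four people in ten to almost nobody, while heart rate and negative mood still rise. About a third may end reliably below baseline. But scores can fall before the stressor ever begins, so that needn't be relief.

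We should therefore rate rumination after matched rests at the beginning and end, and also immediately before the stressor. Check both baselines at each visit. If second-visit increases are near the chance rate of 2.5% against both, and the mean doesn't rise, that visit says little about prevention. Prespecify, and power, a comparison between groups at the first visit.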